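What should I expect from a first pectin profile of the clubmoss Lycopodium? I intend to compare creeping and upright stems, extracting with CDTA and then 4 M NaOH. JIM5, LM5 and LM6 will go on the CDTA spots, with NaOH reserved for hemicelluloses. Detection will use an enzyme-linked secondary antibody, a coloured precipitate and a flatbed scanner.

Stem autofluorescence is a common worry, but it can't affect your colour readout. The uncertainty lies in letting one solvent stand for a class of polymers in unfamiliar material. Whatever that solvent fails to release scores as missing, however plentiful it is.

Your profile will therefore show only CDTA-soluble pectin, and I suspect it could be misleadingly faint in both stem types. That is only a suspicion, drawn from the related spikemosses, whose unusual extraction behaviour has no known mechanism.

In those plants it takes NaOH to release most pectin epitopes, homogalacturonan among them, and JIM5 still detects it after 4 M alkali despite preferring partly esterified chains. So don't reserve that extract for hemicelluloses. Try your whole panel on both extracts of each stem type, with LM19 alongside JIM5 to reveal unesterified homogalacturonan. Match spots by starting wall mass, avoid saturation, and retain each pectin antibody on NaOH unless its signal there proves consistently negligible.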